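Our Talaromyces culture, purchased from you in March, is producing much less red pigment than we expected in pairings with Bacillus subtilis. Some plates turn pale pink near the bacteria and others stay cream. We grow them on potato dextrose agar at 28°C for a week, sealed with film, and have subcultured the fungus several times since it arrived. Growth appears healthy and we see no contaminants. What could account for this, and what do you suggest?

The likeliest cause is that repeated subculturing has selected a weaker pigment producer, which can happen even when growth looks healthy. Sealing the plates may also contribute. We suggest these steps, in order:

1. Return to the original vial or your earliest stock, and compare it with your current culture. If it performs better, freeze spore aliquots in 15 to 20% glycerol at minus 80°C and start each experiment from one.
2. Leave off the film or use breathable tape, since poor gas exchange can suppress pigment. Try 25°C as well, and check the reverse of the plates through day 14.
3. Use one batch of agar at 25 ml per plate, because pigment varies with brand and pH. Czapek yeast autolysate agar is a useful comparison.
4. Standardise the pairing with 5 microlitre spots, 1.5 cm apart, of fungal spores at one million per ml and Bacillus at an OD600 of 0.1. Give the fungus two days' head start if the bacterium spreads.

The quickest test is early versus current stock, sealed and unsealed, in triplicate, with fungus-only controls. If the fungus colours well alone but poorly in pairings, try another Bacillus strain, as their effects differ considerably.

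If you have no early stock, or it also stays pale, please send us the lot number and plate photographs so that we can look into a replacement.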